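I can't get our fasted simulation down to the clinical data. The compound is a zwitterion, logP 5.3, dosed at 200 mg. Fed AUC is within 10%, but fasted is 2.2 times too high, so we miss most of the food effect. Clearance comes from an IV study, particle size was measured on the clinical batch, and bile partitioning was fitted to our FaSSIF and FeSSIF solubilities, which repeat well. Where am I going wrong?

My best bet is that FaSSIF overstates your fasted solubility. It lacks oleic acid, which can roughly halve a lipophilic zwitterion's fasted solubility, though yours may differ. Permeability-limited fed absorption would hide the error. I'd check in this order:

- Measure solubility with and without oleic acid and cholesterol: 0.53 and 0.027 mg/mL respectively in FaSSIF (pH 6.5), 6.5 and 0.72 in FeSSIF (pH 5, 6.5 and 7, since the effect can reverse). Fit partitioning separately for the standard and supplemented pairs, starting with fed pH 5. Ideally, test fasted human intestinal fluid. Check the model's bile concentrations too.
- Look for simulated gastric dissolution followed by lasting supersaturation. If it's there, set the precipitation time from a transfer test.
- Check which concentration drives permeation. Counting micelle-bound drug can inflate absorption, but may be justified if micelles raise cell permeability at matched pH.

A sensitivity run on each will show which can close the gap while preserving fed AUC. Failing new measurements, fit fasted solubility to the 200 mg data and verify it at another dose.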